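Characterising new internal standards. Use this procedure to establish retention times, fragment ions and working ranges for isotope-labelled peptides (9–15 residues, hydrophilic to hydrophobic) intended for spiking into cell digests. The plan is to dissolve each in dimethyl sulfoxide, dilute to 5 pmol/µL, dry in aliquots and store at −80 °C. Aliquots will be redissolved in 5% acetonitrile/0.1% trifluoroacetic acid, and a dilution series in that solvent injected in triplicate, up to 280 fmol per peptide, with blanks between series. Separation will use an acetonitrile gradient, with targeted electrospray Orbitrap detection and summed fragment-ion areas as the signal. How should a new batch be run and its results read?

The calibration assumes that the nominal amount reaches the column. Here, each peptide is dried, redissolved in a mostly aqueous solvent and diluted with nothing else present to occupy plastic or glass surfaces. Hydrophilic peptides should largely survive this, but hydrophobic ones can redissolve incompletely and adsorb at every transfer. Even 280 fmol is only roughly 0.3–0.5 ng, so ordinary tubes and vials can remove a substantial share, and nearly everything at the lowest levels. Triplicate injections may agree and blanks stay clean despite that loss.

A cell digest changes matters in two directions. Its abundant peptides occupy surfaces and protect the standard, but also suppress ionisation, compete for trap capacity and contribute interfering fragments. Hydrophobic standards may therefore perform much better in digest, while others perform worse. No single correction factor will convert the solvent ranges.

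A new batch should be run at a high level in solvent to select charge states and fragments and obtain provisional retention times. For working ranges, aliquots should be redissolved in a little dimethyl sulfoxide or stronger acetonitrile, then diluted in low-binding vessels into a constant, representative amount of cell digest, keeping the final organic content low enough to retain hydrophilic peptides. Unspiked digest reveals interferences, and retention times should be confirmed in this matrix. The usable range is where response is proportional and fragment ratios remain stable. A late-eluting peptide that drops away steeply in clean solvent most likely reflects handling loss and should not be rejected on that evidence.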